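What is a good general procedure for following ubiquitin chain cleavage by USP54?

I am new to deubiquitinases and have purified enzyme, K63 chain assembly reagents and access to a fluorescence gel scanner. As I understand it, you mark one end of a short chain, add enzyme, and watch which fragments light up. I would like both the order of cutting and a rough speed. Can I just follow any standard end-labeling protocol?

The choice of protocol matters here. A common one puts FlAsH on a tetracysteine tag, and FlAsH impairs USP54. Cleavage then looks too slow, and turning up the enzyme conceals the error. The dye binds thiols and might disturb the catalytic cysteine or zinc sites, although that is unproven. Use TAMRA–maleimide as follows.

1. Make an acceptor ubiquitin with a short, single-cysteine tail in place of its final glycine. This restricts it to the proximal position.
2. Incubate 180 µM K63 diubiquitin with a tenfold excess of acceptor, plus E1, UBE2N/UBE2V1 and Mg-ATP, at 37 °C. When the diubiquitin is gone, purify the triubiquitin by cation exchange.
3. Add 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP and leave for one hour at room temperature. Stop with 5 mM DTT, dialyze, and run size exclusion.
4. Establish the enzyme concentration on unlabeled chains. Begin with 300 nM USP54 and 3 µM substrate in PBS with 5 mM DTT at room temperature.
5. Run labeled and unlabeled chains under those same conditions and compare them by Coomassie. This is the essential control, because fluorescence alone cannot reveal that a label slows the enzyme. If labeled chains lag, hold the enzyme constant and locate the cause using tagged chains without dye and unlabeled chains with free dye.
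6. Collect samples from 1 to 60 minutes, including some at low conversion. Resolve them on a 4–12% Bis-Tris gel, scan for TAMRA, and then stain.
7. Read the earliest products. Fluorescent monoubiquitin with unlabeled diubiquitin places the cut beside the proximal unit, as expected for USP54. Fluorescent diubiquitin places it at the distal bond. Diubiquitin will build up because it is cut more slowly.
8. Fit the fraction of triubiquitin remaining to exp(−k_obs·t), and report k_obs as an apparent rate along with your conditions.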